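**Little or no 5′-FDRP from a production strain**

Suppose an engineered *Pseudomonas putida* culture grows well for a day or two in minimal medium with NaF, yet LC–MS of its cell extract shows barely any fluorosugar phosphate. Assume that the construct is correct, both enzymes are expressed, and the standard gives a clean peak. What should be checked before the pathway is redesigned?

Check the culture supernatant first. In these cultures 5′-FDRP collects mainly in the medium, even though it is charged. A working strain gives an almost blank cell extract, so that result cannot distinguish success from failure.

1. Run any saved medium now. If it was thrown away, start a fresh culture alongside a nonproducing control.

2. Remove 2 mL just before adding NaF, then after 2, 24 and 48 hours. Record the biomass each time.

3. Centrifuge for 10 minutes at 5000 × g and transfer the supernatant to a labeled tube. This is the most important sample.

4. Rinse the cells once with 50 mM phosphate buffer and retain the rinse.

5. Extract the cells. One option is 0.5 mL of 60% ethanol containing 10 mM ammonium acetate (pH 7.2) at 78 °C for 1 minute, performed three times. Take spiked pellets through the same procedure to measure recovery, and check spiked liquids too.

6. Analyze all three fractions with low-level standards. A productive enzyme pair yields roughly 0.1 µg of extracellular product per mg of dry cells, which is below 1 µM at 1 g/L of biomass.

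7. Convert the readings to recovery-corrected amounts from the same culture volume. Add medium, rinse and pellet for the total, and divide the medium amount by that total for the share outside. If the pellet falls under the quantification limit, enter the limit and report the share as "at least" that value.

Good growth is no reason to skip the medium. A day in 10 mM NaF damages membranes even in cultures that look healthy. Nor does the precursor tell you where to look: 5′-FDA is measurable in pellets of fluorinase-only cells, so each compound has to be located separately.

If 5′-FDRP builds up in the producer's supernatant and is absent from the control, conclude that the pathway works and keep the strain.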